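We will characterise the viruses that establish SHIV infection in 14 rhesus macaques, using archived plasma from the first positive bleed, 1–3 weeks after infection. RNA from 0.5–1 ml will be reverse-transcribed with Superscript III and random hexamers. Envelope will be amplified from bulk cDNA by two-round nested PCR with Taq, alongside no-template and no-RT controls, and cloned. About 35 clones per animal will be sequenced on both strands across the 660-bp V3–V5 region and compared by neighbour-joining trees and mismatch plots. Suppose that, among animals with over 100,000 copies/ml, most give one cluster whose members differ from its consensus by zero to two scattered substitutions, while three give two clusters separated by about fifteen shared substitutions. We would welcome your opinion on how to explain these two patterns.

Consider what one of these genomes has been through. Its lineage has replicated in the animal for roughly five to fifteen generations, acquiring a few errors per 100,000 bases each time, with little immune selection yet. That gives well under one change per 660 bases. Once frozen, it stops evolving, and damage during storage or thawing mostly prevents its recovery.

It is then reverse-transcribed and copied repeatedly by Taq, which might add roughly half to one substitution per clone. Much of your scatter could therefore be technical. However, these errors fall largely at different positions, and would not give a group of clones fifteen shared changes. Template switching might create a few mosaics, but only between variants already present.

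Our genome also competes for amplification, and if only one or two templates survived, a diverse infection would look uniform. Here you start with at least 50,000 copies, so even 1% recovery leaves hundreds, far more than the 35 clones sampled. Such a bottleneck is unlikely.

The single clusters are best explained by infection established by one variant, followed by expansion with scattered viral and copying errors. The three animals with two clusters were most likely infected by at least two distinct variants from the inoculum, since about 2.3% divergence is far too much to have arisen in three weeks. Sequencing the stock could confirm their origin. These counts are minima, because founders identical across V3–V5 would merge, and 35 clones reliably detect only variants above roughly 8%.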